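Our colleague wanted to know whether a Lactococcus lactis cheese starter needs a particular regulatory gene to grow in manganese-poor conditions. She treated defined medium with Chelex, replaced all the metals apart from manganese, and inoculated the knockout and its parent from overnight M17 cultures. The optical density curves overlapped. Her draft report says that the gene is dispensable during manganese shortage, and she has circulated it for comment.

The conclusion is broader than the experiment allows. She tested the gene with iron available, and a mere 1 µM of iron can erase a defect in coping with low manganese. Her M17 inoculum may also have brought stored metal along. The design would suit a question specifically about iron-rich conditions.

I recommend repeating it with just 1 mM MgCl₂ and 100 µM CaCl₂ returned to the treated medium, so that manganese, iron and zinc are all absent from the recipe. The overnight cultures belong in that medium too. She should dilute them a hundredfold into unsupplemented wells, wells with each omitted metal singly at 1 µM, and wells with all three.

The readout is knockout density over parent density, blank-corrected and taken before growth levels off. A ratio below one that recovers with manganese makes the gene a candidate. Recovery with iron as well would explain her overlapping curves. Such masking has little documentation, so it needs this direct check.

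Before claiming manganese specificity, she should see whether the knockout's disadvantage grows when both strains lack their manganese importers.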